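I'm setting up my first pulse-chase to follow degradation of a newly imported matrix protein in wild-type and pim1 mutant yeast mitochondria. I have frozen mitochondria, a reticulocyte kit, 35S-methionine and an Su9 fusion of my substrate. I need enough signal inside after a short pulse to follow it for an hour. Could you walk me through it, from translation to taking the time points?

I'd import for 10 minutes, remove outside precursor with trypsin, and chase for an hour, using one batch reaction per strain.

- Translate in 100 µl according to the kit, usually for 60 to 90 minutes at 30°C. Add 5 mM cold methionine and clear at 100,000 g for 15 minutes. Keep the precursor in undiluted lysate.
- Suspend 300 µg of freshly thawed mitochondria in 600 µl of import buffer with 2 mM each of ATP and NADH, 5 mM creatine phosphate and 0.1 mg/ml creatine kinase, and prewarm.
- Add 40 µl of lysate last, mix immediately and pulse at 25°C. Include a small control pretreated with 1 µM valinomycin.
- Chill, add 50 µg/ml trypsin for 15 minutes on ice, then add a 20-fold excess of soybean trypsin inhibitor. Pellet and wash.
- Resuspend in buffer with fresh ATP, NADH and regenerating system, since Pim1 needs ATP. Take the zero sample and shift to 30°C, or 37°C for a misfolding substrate.
- Remove equal aliquots at 10, 20, 40 and 60 minutes into TCA, then phosphorimage and plot mature protein relative to each strain's zero.

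Pilot the import first, because pim1 mutants usually lose functional mtDNA and import poorly, making a matched rho-minus strain the fairer control. If the signal is weak, titrate up lysate and mitochondria before resorting to a longer pulse. Ammonium sulfate precipitation followed by 8 M urea can lower import with a strong presequence like Su9, probably by removing targeting factors in the lysate. Your passenger may behave differently, so if it folds tightly, test denatured precursor, diluted at least 20-fold, against untreated lysate in the same pulse.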